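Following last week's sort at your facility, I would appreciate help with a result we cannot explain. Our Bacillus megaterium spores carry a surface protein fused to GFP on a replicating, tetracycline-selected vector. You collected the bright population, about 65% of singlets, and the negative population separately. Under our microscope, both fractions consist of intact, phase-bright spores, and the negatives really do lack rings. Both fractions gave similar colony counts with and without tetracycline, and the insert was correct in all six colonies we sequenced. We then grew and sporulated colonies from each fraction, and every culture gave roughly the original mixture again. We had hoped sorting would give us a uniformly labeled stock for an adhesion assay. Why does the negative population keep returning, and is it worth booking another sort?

The likeliest cause is the replicating vector. Plasmid-borne fusions can leave many spores dark even when nearly all keep the marker. The mixture arises afresh in every culture, so another sort won't give you a uniform line. The mother cell makes the surface protein, while the colony comes from the forespore, so a dark spore can still inherit a good plasmid. Uneven copy number may be responsible, but the mechanism is unsettled.

- For a lasting fix, integrate the fusion in single copy with its own promoter and ribosome binding site, at its native locus or a neutral one. Expect dimmer but much more consistent labeling, and check by scoring a few hundred spores chosen in phase. If the mixture persists, suspect variable expression or assembly.
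- Don't count on tetracycline during sporulation to help, since your negatives are already resistant.
- Check sporangia before lysis. If nearly all have rings, the layer is being shed later, so wash more gently.

Sort again only to use the bright spores directly. Otherwise, count all spores with a counterstain and score adhesion separately for bright and dark ones.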